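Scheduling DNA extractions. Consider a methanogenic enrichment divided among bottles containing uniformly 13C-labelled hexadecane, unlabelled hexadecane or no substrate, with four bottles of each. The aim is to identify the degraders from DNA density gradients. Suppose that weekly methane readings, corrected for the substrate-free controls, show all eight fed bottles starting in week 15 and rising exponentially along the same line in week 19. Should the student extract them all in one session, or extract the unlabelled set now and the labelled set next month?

Separate harvests are needed when the labelled bottles fall behind. Methanogenic enrichments can degrade 13C-hexadecane many weeks later than ordinary hexadecane, for reasons that remain unknown, and a single date then samples different stages of growth.

Here, however, methane has been followed in the very bottles to be extracted, and the two curves coincide. This culture, on this reagent lot, has reached exponential growth in both treatments at once. Waiting a month for one set would only introduce a mismatch. The student should extract both sets now, in one session.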